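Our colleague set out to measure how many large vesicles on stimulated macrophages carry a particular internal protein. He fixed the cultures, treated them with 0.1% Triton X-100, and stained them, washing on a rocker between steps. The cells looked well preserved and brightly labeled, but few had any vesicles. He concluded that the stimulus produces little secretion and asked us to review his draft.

Large vesicles can be stripped from a fixed macrophage while the cell itself stays in place. Well-preserved cells therefore do not validate this count. Detachment can occur with only 0.004% Triton plus 0.01% SDS, so his much stronger treatment leaves the conclusion unsupported.

He should repeat the work on fresh coverslips, permeabilizing at room temperature for 8 minutes in PBS with 0.0006% Triton and 0.0015% SDS. One delicate wash should follow. The rocker should stay off, and blocking, antibody and wash solutions should contain no detergent. Because these conditions are not broadly established, he needs to verify internal labeling against isotype and no-detergent controls.

The revised draft should state that stained counts underestimate the original number, since even mild processing can cost around half the vesicles. His own retention is the transmitted-light count per cell after staining divided by that just after fixation. If vesicles remain scarce, he can look for detachment pits by scanning electron microscopy, using a deliberately stripped coverslip as a reference, before deciding that secretion is low.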